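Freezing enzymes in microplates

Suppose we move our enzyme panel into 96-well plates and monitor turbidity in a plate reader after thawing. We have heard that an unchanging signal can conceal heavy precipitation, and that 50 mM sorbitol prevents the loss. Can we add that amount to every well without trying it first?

Test it first. That dose protects dilute bovine liver glutamate dehydrogenase frozen once in phosphate, but elsewhere it is only a starting point.

1. Freeze each enzyme with 0, 0.2, 1, 10, 50 and 200 mM sorbitol, because requirements vary.
2. Thaw and centrifuge, because aggregates that have stopped growing can give constant turbidity.
3. Read supernatants at 280 nm in a UV-transparent plate. One minus the ratio of thawed to matched, never-frozen absorbance gives the fraction precipitated.
4. Adopt the lowest dose that prevents precipitation, confirming size and activity because solubility guarantees neither.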